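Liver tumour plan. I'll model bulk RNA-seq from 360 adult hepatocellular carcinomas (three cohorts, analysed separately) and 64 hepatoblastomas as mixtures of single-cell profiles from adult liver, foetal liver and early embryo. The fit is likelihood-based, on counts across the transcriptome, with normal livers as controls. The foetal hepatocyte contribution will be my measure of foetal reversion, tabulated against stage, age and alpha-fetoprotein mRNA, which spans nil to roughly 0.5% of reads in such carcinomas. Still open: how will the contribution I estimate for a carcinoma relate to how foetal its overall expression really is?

My first worry is alpha-fetoprotein, which is abundant in foetal hepatocytes and nearly absent from adult ones. Could it buy a large foetal contribution alone? In a count-based mixture, raising that contribution also predicts reads from every other foetal gene, and the likelihood pays when those reads are missing. If roughly a fifth to a third of the foetal profile is distinctive, an isolated transcript at 0.5% of reads would support a contribution of roughly 0.005 divided by that share, or about two percentage points. That could matter among tumours near zero, but it would not make an adult-like tumour look substantially foetal.

Next I ask what else differs between samples and references. Bulk and single-cell methods capture genes differently, and normal livers reveal much of that offset. They do not share the tumours' proliferation or loss of mature metabolic functions, however, so subtracting their baseline will not cancel those effects. Both could push weight towards foetal hepatocytes. Some of this is real resemblance in overall expression, and the embryonic profiles compete for generic growth signal, so I expect it to affect the absolute values more than the broad ranking. It does mean that resemblance cannot prove a cell has retraced development.

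Tumours also differ in stromal and immune content. A sample with half its RNA from those cells would show about half the foetal contribution of a pure one, so I would also report the foetal share of the total hepatocyte contribution.

I expect the estimate to track how broadly foetal a carcinoma's expression is, with normal livers lowest, carcinomas varying and hepatoblastomas generally higher. It should correlate positively but imperfectly with alpha-fetoprotein, mainly because that gene accompanies a wider programme. I would refit without it for that particular comparison, to avoid circularity, and expect the rankings to change little.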